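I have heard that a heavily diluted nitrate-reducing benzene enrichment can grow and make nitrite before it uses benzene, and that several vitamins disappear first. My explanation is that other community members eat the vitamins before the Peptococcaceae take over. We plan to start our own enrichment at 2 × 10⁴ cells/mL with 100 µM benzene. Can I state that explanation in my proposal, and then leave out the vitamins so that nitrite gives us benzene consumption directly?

You can propose that explanation, but you cannot state it as fact or rely on it for your assay.

In one enrichment and one medium, heavy dilution is followed by growth and roughly 0.5 mM nitrite while benzene stays intact. Nicotinic, pantothenic and para-aminobenzoic acids decline first, followed by biotin and B12, and finally benzene. Growth of other organisms on those additives is plausible but unproven. A different donor could fuel that phase, with the vitamins acting only as cofactors, in which case omitting them might leave the background in place or hinder the degraders.

Here is how I would proceed.

1. Write that early growth "may be supported by vitamins or another electron donor," and call the Peptococcaceae the likely degraders.

2. Keep your usual medium for the main experiment, and include three inoculated bottles without benzene. A similar nitrite rise with and without benzene identifies background in your own culture.

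3. Follow benzene by gas chromatography from the start, measuring nitrate and nitrite in the same bottles. Dividing 0.5 mM nitrite by 10 to 15 would otherwise suggest that 33 to 50 µM was gone when possibly none was.

4. Plot the measurements against one another and group bottles by degradation stage, since their onset times can differ by weeks. Look for nitrite to drop below one-for-one with nitrate loss after its steady rise, and confirm that benzene falls there.

5. Leave the later nitrite unconverted too. Its slower rise is unexplained, and converting it after subtracting the early portion underestimates consumption severalfold in the known case.

6. If testing your idea is an aim, add a vitamin-free series with its own benzene-free controls. Less nitrite there would show that vitamins matter, without separating food from cofactor.

Submit the vitamin explanation as a hypothesis, and budget for chromatography as your measure of benzene consumption.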